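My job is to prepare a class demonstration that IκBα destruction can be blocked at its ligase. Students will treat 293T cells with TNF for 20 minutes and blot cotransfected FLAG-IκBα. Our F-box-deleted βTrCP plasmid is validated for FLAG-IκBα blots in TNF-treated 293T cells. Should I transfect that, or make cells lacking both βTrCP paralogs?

Untransfected cells won't obscure the result, since they contribute no FLAG signal. I do pause at relying on an interfering construct, because its success with one substrate and assay needn't transfer to another. This one can protect a control yet fail to rescue an adaptor's βTrCP-dependent membrane target, for unknown reasons. Such a question calls for a double knockout with separate add-backs.

That trap, however, requires going beyond what was validated. My substrate, stimulus, cells and readout are all the ones for which the plasmid is known to work, and IκBα protection is its textbook effect.

I'll transfect the deletion construct or empty vector with FLAG-IκBα the day before, and have students compare each with and without TNF.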